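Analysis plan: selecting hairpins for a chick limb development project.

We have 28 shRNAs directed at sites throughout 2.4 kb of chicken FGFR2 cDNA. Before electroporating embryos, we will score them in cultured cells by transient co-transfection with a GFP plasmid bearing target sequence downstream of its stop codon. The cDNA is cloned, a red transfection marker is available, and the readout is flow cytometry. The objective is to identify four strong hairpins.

We will divide the cDNA among separate reporters of about 400–650 bp and score every hairpin on the piece containing its site. A single 2.4 kb insert could understate silencing and penalise sites remote from GFP, so sharing one construct would not ensure a fair order.

Each piece will sit in sense orientation immediately after the stop codon in one backbone. Sites will retain a few dozen flanking bases, and adjacent pieces will share a site where possible. Every reporter will have its own empty-vector and non-targeting wells.

At 48 hours, each colour's index will be percent positive multiplied by the geometric mean fluorescence of those cells. Knockdown will be 100 × [1 − (G/G₀)/(R/R₀)], where G and R are green and red indices and zero denotes that piece's empty-vector control. We will prefer values above about 75% with R/R₀ near one.

Gaps smaller than the disagreement between overlapping pieces will count as ties. Because the size range rests on limited evidence from other sequences, finalists will be checked against endogenous FGFR2 in chick cells.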